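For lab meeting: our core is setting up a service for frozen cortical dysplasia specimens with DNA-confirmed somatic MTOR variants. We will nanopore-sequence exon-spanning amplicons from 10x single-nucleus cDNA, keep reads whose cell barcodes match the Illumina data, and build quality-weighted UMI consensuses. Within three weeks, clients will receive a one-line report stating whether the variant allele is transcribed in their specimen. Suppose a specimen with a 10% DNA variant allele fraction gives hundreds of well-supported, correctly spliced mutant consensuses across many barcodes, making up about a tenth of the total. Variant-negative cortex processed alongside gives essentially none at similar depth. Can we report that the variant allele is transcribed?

The claim I need to support is only that the mutant allele has been copied into RNA somewhere in this specimen. Could the workflow produce these reads without that being true?

Nuclear preparations carry genomic DNA, which contains the variant and could enter the PCR. But my consensuses are correctly spliced, and the genomic locus can't supply exon junctions. Template switching might occasionally join a genomic fragment to a spliced cDNA, though I can't see it doing so for a tenth of all molecules when only a tenth of those genomic fragments are mutant.

Reverse transcription and early PCR introduce errors that a UMI consensus preserves, and nanopore miscalls can recur in a particular sequence context. Freezing and handling might also damage bases. All of these should affect the variant-negative cortex too, and it gives essentially nothing at similar depth. That also argues against amplicon carryover, especially as contaminating reads would have to match this specimen's Illumina barcodes. Errors in UMIs could split one molecule into several, but wouldn't plausibly turn a rare event into hundreds of well-supported consensuses across many barcodes.

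Thawing and lysis release cytoplasmic RNA, which can end up in droplets with unrelated nuclei, and PCR chimeras can swap barcodes. That would worry me if I were naming the cell types that carry the variant. Here, though, ambient mutant RNA was still transcribed in this specimen. Similarly, nuclear isolation, oligo-dT priming and barcode filtering may favour certain cells or transcripts, so I wouldn't read the match to the 10% DNA fraction as proof of balanced expression. Those biases can shift a proportion, but they can't create the allele.

I see no realistic route to a false positive of this size. I'd go ahead and report that the variant allele is transcribed in this specimen.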